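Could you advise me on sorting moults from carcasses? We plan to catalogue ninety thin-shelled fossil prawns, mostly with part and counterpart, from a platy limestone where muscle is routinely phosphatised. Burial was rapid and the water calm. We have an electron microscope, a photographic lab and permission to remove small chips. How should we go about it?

Before taking chips, consider whose shells the customary test describes. It reads laminated inner cuticle as a carcass, and was devised on heavily armoured lobsters. Rules developed on one group quietly assign that group's properties to the next. In molecular simulation, a charge correction tuned on small alcohols makes glucose bind water too weakly.

Here you would be crediting prawns with a lobster's loss of inner cuticle before moulting, and your carcass count would risk being too high. The evidence is limited, but prawn moults can be as finely laminated as carcasses, perhaps because they resorb less. Lamination alone therefore earns only "indeterminate".

Use muscle, since your beds preserve it. Search whole bodies in visible and 365 nm ultraviolet light. Cuticle also glows, so check apparently empty specimens with emission spectra from several spots, through a 410 nm long-pass filter, against local muscle and cuticle. Record a carcass wherever there is muscle. Record a moult where a well-exposed body has none, most confidently when the carapace is gone but the sternum, limbs and abdomen remain joined.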